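A transgene added to block cell death can change the very morphology it is meant to help interpret. In adult Drosophila intestinal stem cells, expressing the caspase inhibitor DIAP1 on its own produces larger cells without changing their number. Large cells, which are rare in controls, become several times more common. Larger cells also have more convoluted outlines, with or without DIAP1.

This undermines the usual test of whether a knockdown phenotype is secondary to apoptosis, which is to co-express DIAP1 and call whatever persists independent of apoptosis. Cells carrying both the knockdown and DIAP1 may be clearly larger than ordinary controls, yet little different from cells with DIAP1 alone. You could see that if the knockdown's enlargement persisted, but also if DIAP1 removed it and substituted its own. Similar enlargement in the two DIAP1 groups is therefore inconclusive, and only enlargement beyond the DIAP1-only baseline supports persistence. Because convolution rises with size, a shift in size could also pass for a persistent shape defect, or for a rescue.

Why the cells enlarge is unknown. It may be an effect of DIAP1 itself, or of the stock's genetic background or insertion site. Either way, the control you need is the same DIAP1 line, expressed with the same driver, without the knockdown. Compare its cell areas with those of age-matched, driver-only controls induced and imaged alongside it. A higher proportion of large cells means that your line shifts the baseline.

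For shape, a workable approach is to compare cells of similar size across genotypes. One usable subset is cells above 50 µm² in projected area, though this does not guarantee equal sizes and leaves few ordinary control cells. Keep the all-cell comparison too, because selecting by size can remove part of a real phenotype. Syndecan knockdown, for example, itself enlarges these cells. Its large cells are similarly deformed with and without DIAP1, which suggests that apoptosis is not the main cause of their deformation, although DIAP1 may not block apoptosis completely.

The enlargement is known for one DIAP1 line and one driver, esgSu(H), in the posterior midgut of mated females at 29°C. Whether it extends to other lines, inhibitors or tissues isn't established, so do not assume that they are neutral. A rescue can be read in the usual way for a readout that the inhibitor alone leaves unchanged, such as stem cell number here. For size or shape, include a DIAP1-only group from the start, and judge persistence against that group.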